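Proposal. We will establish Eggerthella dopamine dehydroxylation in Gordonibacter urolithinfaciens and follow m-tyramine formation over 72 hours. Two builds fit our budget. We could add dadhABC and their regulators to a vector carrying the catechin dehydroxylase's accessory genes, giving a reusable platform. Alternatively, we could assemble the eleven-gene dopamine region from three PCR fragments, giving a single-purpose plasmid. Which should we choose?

Review. The platform assumes that helpers from one system can serve another because they have similar descriptions. Yet a family name says little about which partner a protein accepts. Accessory proteins probably work through specific contacts with their own enzyme, so a set that looks complete can leave essential work undone.

That assumption fails for this pairing: the catechin set does not support the dopamine enzyme. You would get a flat time course and, believing the accessories accounted for, might spend months adjusting culture conditions.

Choose the second build, which preserves the co-induced cluster, dadhA–I, with dadR and dadS. The enzyme needs its own accessory set in Gordonibacter, and losing any of dadhD–H abolishes activity. Resist shortening the PCR fragments by dropping the helicase-domain gene dadhD or the hypothetical gene dadhE. Both are required, whereas the far more plausible membrane anchor, dadhC, is not. Sequence the assembled plasmid, verify m-tyramine by LC–MS/MS, and give any further Eggerthella enzyme the accessory genes from its own cluster.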